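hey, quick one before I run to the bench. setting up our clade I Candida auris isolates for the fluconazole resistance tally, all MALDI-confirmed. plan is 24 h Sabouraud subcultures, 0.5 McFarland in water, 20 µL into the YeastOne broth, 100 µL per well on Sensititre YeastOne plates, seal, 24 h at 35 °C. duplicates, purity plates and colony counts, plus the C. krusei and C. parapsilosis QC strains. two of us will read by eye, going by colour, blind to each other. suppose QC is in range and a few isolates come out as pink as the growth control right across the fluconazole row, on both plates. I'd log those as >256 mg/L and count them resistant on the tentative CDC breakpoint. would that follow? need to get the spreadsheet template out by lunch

Pink means that metabolically active cells have reduced the blue indicator, so the question is whether anything besides resistant C. auris could do that across the whole row. Too heavy an inoculum could, but 20 µL of a 0.5 McFarland suspension into the broth is the standard dilution, and your colony counts will check it. Clumping is less troublesome in clade I than in the typically aggregating clade III. A contaminant could also turn wells pink, but should appear on the purity plates, and MALDI has dealt with lookalike species.

Inactive or missing fluconazole would produce the same pattern, but the QC strains would then be expected to read out of range. A one-off filling error is unlikely to repeat on both plates. Slow growth would make a 24-hour reading too low or unreadable, which does not apply when the growth control and drug wells are fully pink.

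The most plausible biological alternative is trailing, where a susceptible isolate keeps growing weakly above its azole MIC. That usually gives a purple or weaker pink than the control and becomes more troublesome with longer incubation. You are reading at 24 hours and describing no visible reduction at any concentration, so it fits poorly. The paradoxical growth seen in C. auris is mainly an echinocandin issue. High fluconazole MICs are also expected in clade I, which commonly carries ERG11 resistance substitutions.

YeastOne can differ from reference broth microdilution by a dilution or two, and that matters near a cutoff. However, the tentative CDC breakpoint is 32 mg/L or above, and growth at 256 mg/L puts the MIC at least four doubling dilutions beyond it, so ordinary method disagreement would not change the category.

Yes, your reading follows, and I am confident that the risk of falsely calling these isolates resistant is low. With the top well at 256 mg/L, log them as >256 mg/L, count them as resistant by the tentative CDC breakpoint, and send the template as planned.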